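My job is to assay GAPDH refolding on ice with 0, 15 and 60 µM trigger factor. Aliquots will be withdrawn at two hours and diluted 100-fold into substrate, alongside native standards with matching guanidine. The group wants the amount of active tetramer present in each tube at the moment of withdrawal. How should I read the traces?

Guanidine carryover needn't trouble me, because the standards share it. I do notice that some samples may hold material that becomes active only later, and a prompt measurement counts late developers as losses. Here, nearly folded subunits can be recaptured by trigger factor and take ten minutes or more to assemble in the cuvette. For total recoverable yield, initial rates would fall further short as chaperone increased, and I'd need the steepest linear segment after the lag.

That lag may well occur, but I've been asked what is active at withdrawal. Tetramers formed afterwards don't belong in the answer, and a late slope would wrongly include them.

Initial rates are therefore right. I'll keep enzyme amount and dilution constant, mix quickly and read at once. Then I'll fit the earliest slope and divide by the native standard's, subtracting the blank from each.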